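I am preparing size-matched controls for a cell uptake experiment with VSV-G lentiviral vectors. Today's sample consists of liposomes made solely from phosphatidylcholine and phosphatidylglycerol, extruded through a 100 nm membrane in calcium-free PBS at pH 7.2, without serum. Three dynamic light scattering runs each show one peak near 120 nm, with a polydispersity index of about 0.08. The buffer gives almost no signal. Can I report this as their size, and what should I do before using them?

Yes, you can report it as their hydrodynamic diameter.

Serum-free PBS does complicate the sizing of VSV-G lentiviral particles. With little serum protein per virion, they can gather into clusters near 400-500 nm, apparently through their envelope glycans, and adding serum helps identify those clusters. Your sample, however, contains only phospholipids. It has no viral envelope protein or glycans, so that cause is absent. One narrow peak slightly above the pore size is an ordinary result of extrusion.

Follow the normal procedure. Confirm that the software used the correct temperature and the viscosity and refractive index of PBS. Check that the correlation curves decay smoothly to a flat baseline, and measure one further dilution to make sure the size does not depend on concentration. Then report the mean Z-average, its variation between runs and the polydispersity index, along with the buffer and temperature.

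There is no reason to run a serum titration for this measurement, and it would only add background scattering. Store the liposomes cold and recheck them before use.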